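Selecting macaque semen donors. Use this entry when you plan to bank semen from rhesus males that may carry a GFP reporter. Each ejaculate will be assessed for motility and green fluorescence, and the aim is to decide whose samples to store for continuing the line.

1. Don't rank by fluorescence. In EGFP marmosets, a non-carrier with a transgenic littermate can score about one-third positive despite careful gating, beating a transmitting founder. Macaques may differ, but start with the marmoset procedure.
2. Run sperm PCR to establish carriage. Check the assay with host-gene, wild-type and diluted carrier controls.
3. Freeze and thaw cultured skin fibroblasts, reculture for at least 5 days, then run PCR. This depletes littermate cells, which make marmoset blood and untreated skin misleading.
4. Bank males that are positive in both PCRs.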